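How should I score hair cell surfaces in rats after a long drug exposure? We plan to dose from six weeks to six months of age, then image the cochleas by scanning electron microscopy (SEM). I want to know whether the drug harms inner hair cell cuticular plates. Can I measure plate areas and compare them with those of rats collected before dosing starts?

Each area comes from an outline on a flat image, so it includes whatever time has done to the plate as well as any drug effect. In one colony of FVB/NJ mice, wild-type inner hair cell plates become larger and knobbed by four months, when SEM area cannot distinguish them from the swollen plates of diap3 overexpressors. That is not established for rats, so check for it.

Add six-month vehicle controls, with at least three cochleas per age and group. Keep colony, preparation, cochlear location and tilt alike. Report the fractions of cells with abnormal plates and with fused bundles separately.

Then score young and old controls blind. If both are rarely flagged, carry on with SEM. If young plates are often flagged, revisit your criteria and preparation and repeat. If only old ones are, compare the interiors of treated and control plates in matched radial sections by transmission electron microscopy.

Is that sure to work? No. Controls expose an overlap without resolving it, and sectioning is not proven to separate older groups. Where controls are often flagged, attribute damage to the drug only on evidence beyond size.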